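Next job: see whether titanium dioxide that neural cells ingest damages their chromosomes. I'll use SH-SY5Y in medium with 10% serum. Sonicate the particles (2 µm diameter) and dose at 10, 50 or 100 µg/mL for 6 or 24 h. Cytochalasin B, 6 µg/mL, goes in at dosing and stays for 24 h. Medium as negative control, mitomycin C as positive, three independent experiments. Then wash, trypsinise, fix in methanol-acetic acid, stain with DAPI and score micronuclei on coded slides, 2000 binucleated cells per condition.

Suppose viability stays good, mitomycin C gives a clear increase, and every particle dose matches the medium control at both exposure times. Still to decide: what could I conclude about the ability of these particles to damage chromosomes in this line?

Cytochalasin B produces binucleated cells by interfering with actin polymerisation, so nuclei divide but the cell cannot. Cells also need actin to engulf large objects. A 2 µm particle is far bigger than a clathrin or caveolar vesicle, roughly 0.1 µm, and has to enter by phagocytosis-like uptake or macropinocytosis. At 6 µg/mL, about 12 µM, cytochalasin B should strongly inhibit both. It acts within minutes, and I am adding it with the particles, so neither exposure includes a meaningful period of normal uptake.

I therefore could not conclude that ingested particles leave chromosomes undamaged. The result would show only that micronuclei did not increase under conditions in which few particles probably got inside. Mitomycin C doesn't rescue the interpretation, because it is a small, soluble molecule that enters without actin. Good viability is also just what I'd see if the particles stayed outside.

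I'll change the order: expose for 6 or 24 h without cytochalasin B, wash, then add it for roughly 1.5 to 2 cell cycles, which will probably be longer than 24 h in SH-SY5Y. Both controls will follow the same schedule. In parallel wells, I'll check that particles are inside the cells, using confocal reflectance z-stacks with a membrane stain. If uptake is clear, enough cells divide and micronuclei still match the medium control, I can report no detectable chromosome damage in this line at these doses and times.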